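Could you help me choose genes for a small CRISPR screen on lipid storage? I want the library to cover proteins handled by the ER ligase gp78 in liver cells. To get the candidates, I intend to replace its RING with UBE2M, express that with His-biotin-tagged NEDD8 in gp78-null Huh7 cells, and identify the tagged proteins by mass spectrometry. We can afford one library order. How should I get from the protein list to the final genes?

Replacing only the RING is the natural design, but that gp78 fusion labels poorly despite being expressed, so it could leave you few genes to choose from. It doesn't detectably modify even FAF2, a known membrane-anchored substrate. Short fusions of the cytosolic CUE domain, or CUE plus G2BR, label more and do modify FAF2.

Make both short versions and transfect them beside your long one, with unfused gp78 as the baseline. Blot for each fusion, total NEDD8 conjugates and modified FAF2. Include free UBE2M and a binding-defective fusion to reveal labeling that needs no binding. Send only constructs that raise total labeling and modify FAF2 to mass spectrometry, preferably two of them.

Check the lists for FAF2 and BAG6, and disregard gp78 itself. Don't favor a list for its length, since CUE binds ubiquitin and might collect ubiquitinated proteins broadly. Hits remain candidates until co-immunoprecipitation, binding and denaturing ubiquitination assays support them. Hold the library order until you have lists from fusions that pass both labeling checks.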